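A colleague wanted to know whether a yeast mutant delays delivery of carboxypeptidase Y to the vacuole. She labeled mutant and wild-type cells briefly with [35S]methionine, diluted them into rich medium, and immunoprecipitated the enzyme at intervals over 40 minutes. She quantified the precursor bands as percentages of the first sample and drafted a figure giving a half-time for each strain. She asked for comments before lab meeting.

The figure assumes that labeling ended at dilution, and this needs checking because maturation takes only minutes. Any precursor labeled afterward replaces molecules that have moved on, which imitates a transport delay. Some procyclic trypanosome lines go on incorporating label for up to half an hour after dilution. That evidence is limited and does not establish that these yeast do so.

She should chase both strains with and without cycloheximide, sampling at 0, 5, 10, 20 and 30 minutes. At each point she should total the precursor and mature forms, including anything secreted. A flat total without the drug supports her protocol, whereas a falling one suggests degradation or poor recovery.

If the total grows, she should rerun both strains with the lowest effective cycloheximide dose premixed into warm chase medium, chilling the first sample immediately. Dropping early points would discard the very period she needs. She can then fit the precursor fraction to exp(−kt) across three biological replicates and calculate ln(2)/k. Comparing later decay with and without the drug will help reveal any effect on trafficking itself.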